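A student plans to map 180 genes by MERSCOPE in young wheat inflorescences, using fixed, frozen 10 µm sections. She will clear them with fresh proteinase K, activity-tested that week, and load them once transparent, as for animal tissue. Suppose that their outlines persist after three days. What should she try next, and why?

Inactive enzyme is the obvious suspect, but the activity test excludes it. The weaker point is that one visual criterion eliminates samples before their performance is known. A criterion drawn from customary successes will consistently fail any class that succeeds while looking different. In antibiotic screening, for example, test bacteria sometimes grow next to a producer but are suppressed at a distance, for reasons unknown. Scoring only the customary adjacent clearing discards that producer.

Here the customary success is an animal section that vanishes into its gel. Wheat remains visible, probably because the treatment leaves its cell walls intact. She could spend weeks on stronger digestion, or abandon slides that would have worked.

Transparency is unnecessary for good data in this tissue, so she should next examine fluorescence, since background is what competes with transcript signals. If autofluorescence is high on the run day, she should photobleach for 3 hours. She should then stain with DAPI and PolyT and load if nuclei contrast well with their surroundings.

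In subsequent preparations, she should photobleach for 3–8 hours in 70% ethanol before hybridization, comparing images taken beforehand and afterwards under identical illumination. Digestion should last one day at 47 °C, followed by one to four days without enzyme at 37 °C and the same run-day inspection.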